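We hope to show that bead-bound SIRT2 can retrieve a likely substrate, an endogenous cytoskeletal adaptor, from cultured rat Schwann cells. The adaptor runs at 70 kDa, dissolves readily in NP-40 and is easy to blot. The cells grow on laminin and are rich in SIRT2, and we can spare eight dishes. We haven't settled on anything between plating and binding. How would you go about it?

Start from the fact that your cells have plenty of the enzyme you are putting on the beads. The internal supply gets to the target first, and may leave mainly reaction product behind. Since many enzymes bind their products only loosely, easy detection needn't mean easy capture.

Your adaptor could thus reach the lysate without the acyl groups that SIRT2 would recognise, giving you a false negative. Something of this kind probably limits SIRT7's capture of Osterix from osteoblasts. Whether it extends to your pair needs testing, so build the test into the first run.

Give four dishes 10 mM nicotinamide for 24 hours, to hold back deacylation while the cells can still add acyl groups. Give the other four vehicle. Treat this as an opening dose, to be revised according to cell survival and the adaptor's abundance and acylation.

Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl and 1% NP-40, with protease and phosphatase inhibitors, and clear at 14,000 × g for 10 minutes. Rotate 500 µg of lysate with 30 µg of bait, or with tag-only resin, overnight at 4°C without added NAD⁺. After five washes, blot each eluate beside its own input. If earlier deacylation is limiting, the nicotinamide dishes should yield the greater bound fraction.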